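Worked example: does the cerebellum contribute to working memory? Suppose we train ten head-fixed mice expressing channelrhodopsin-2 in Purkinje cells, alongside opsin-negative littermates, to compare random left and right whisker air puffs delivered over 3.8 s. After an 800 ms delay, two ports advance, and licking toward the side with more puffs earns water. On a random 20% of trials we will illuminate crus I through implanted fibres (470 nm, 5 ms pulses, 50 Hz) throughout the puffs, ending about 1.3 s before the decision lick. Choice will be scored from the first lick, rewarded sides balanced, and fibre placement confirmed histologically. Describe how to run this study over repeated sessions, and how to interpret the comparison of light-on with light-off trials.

Let's draw the trial as a timeline: puffs and light for 3.8 s, a dark delay of 800 ms, then the ports and the lick. We train both genotypes to stable performance, shield the fibre junctions, and keep power, difficulty and reward rules fixed across sessions. For each mouse, we calculate light-on minus light-off accuracy, then compare that difference between genotypes. The littermates tell us what light alone does.

Now, could a mouse know the answer but lick badly? Crus I does influence orofacial movement, so we should ask. But channelrhodopsin closes within tens of milliseconds, and rebound in the cerebellar nuclei should largely settle within a few hundred. We have about 1.3 s. To mimic a decision deficit, an aftereffect would have to outlast that gap and send the first lick to the wrong port, since merely slowing it would not change our score. That is unlikely, and our lick records will show whether latency, omissions or side bias change.

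Next, look at what the light overlaps. The mouse is sensing puffs, adding them up and holding the running total at the same time. Disrupting any of these could lower accuracy, so this comparison tests the accumulation period as a whole. To isolate retention, we can add trials with light only late in the puffs or early in the delay, and ask whether evidence already received loses its influence.

So we run the study as planned. If crus I contributes, we expect lower accuracy and a flatter psychometric curve on light-on trials in the opsin mice, with little change in littermates and normal licking. We read that as impaired gathering or holding of evidence for the decision, consistent with a working memory role, and reserve a claim about storage specifically for the timed trials.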